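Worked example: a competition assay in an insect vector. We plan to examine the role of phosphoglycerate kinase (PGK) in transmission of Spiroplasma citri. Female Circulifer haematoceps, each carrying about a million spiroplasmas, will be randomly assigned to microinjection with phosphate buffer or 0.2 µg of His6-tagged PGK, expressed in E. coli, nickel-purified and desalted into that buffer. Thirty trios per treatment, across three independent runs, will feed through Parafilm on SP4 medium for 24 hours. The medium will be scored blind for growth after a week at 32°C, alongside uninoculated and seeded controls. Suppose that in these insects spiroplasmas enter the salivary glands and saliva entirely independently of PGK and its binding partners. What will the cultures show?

Let's trace what makes a culture positive. At least one of three insects must salivate viable spiroplasmas into the medium, and these must multiply, typically acidifying it and turning the phenol red yellow. Injected PGK could compete only if entry used PGK or its binding partners, and we have assumed that it doesn't.

Could the His6 tag or a foreign protein lower transmission anyway? It would have to kill many spiroplasmas, damage the glands or substantially reduce feeding. A short histidine tag has no obvious way to do that, desalting removes most imidazole, and both groups receive the same wound and buffer. Traces of E. coli material could stimulate immunity, but that is unlikely to clear an established load of a million wall-less organisms. We would want a tagged control protein to interpret a reduction, but have little reason to predict one.

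Could something else give the growth signal? Feeding insects can introduce other microbes, which the uninoculated control would not reveal. However, SP4 normally contains antibiotics against walled bacteria, and surviving contaminants tend to produce obvious turbidity. They would have to overrun many cultures to obscure the comparison, and checking positives for helical cells by dark-field microscopy settles their identity.

We therefore expect S. citri to grow in about the same proportion of the thirty cultures from PGK-injected trios as from buffer-injected trios, with some negatives in both wherever a trio fails to transmit. Seeded controls should grow, and uninoculated medium should remain unchanged.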